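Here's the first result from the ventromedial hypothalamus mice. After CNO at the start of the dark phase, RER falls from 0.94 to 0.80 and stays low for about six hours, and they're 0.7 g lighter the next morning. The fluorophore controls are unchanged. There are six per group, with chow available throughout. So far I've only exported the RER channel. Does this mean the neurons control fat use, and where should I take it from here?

Not yet. My best bet is that activation made them eat less, since an RER of 0.80 and a 0.7 g loss are both what you'd expect from missing several hours of dark-phase feeding. They did shift toward burning fat, and the unchanged controls argue against CNO alone, but any fasting mouse makes that shift.

1. Export food, water, activity, oxygen consumption, carbon dioxide production and energy expenditure. Plot each mouse in 30-minute bins around the injection, and look for rebound feeding over 24 hours.
2. Check the order of events. Intake dropping before RER supports a feeding effect. Normal intake with higher expenditure points toward activity or thermogenesis. Compare expenditure per mouse, without dividing by weight. If it fell sharply, consider a torpor-like state, which lowers both intake and RER. Strong activation causes this in some circuits, though it may not in yours. To check, measure body temperature, titrate CNO down toward 0.03 mg/kg, and see whether RER still falls at a dose that spares temperature and expenditure.
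3. If intake fell, pair-feed controls to the activated mice, matching timing as well as amount, since a single ration gets eaten quickly. Matching RER curves would mean that feeding is enough to explain the result.
4. For a quicker test, cross over CNO and vehicle with food removed an hour before injection. A faster or deeper fall with CNO suggests an effect independent of intake, though slowed gastric emptying can contribute. Focus on the first hours, before both approach 0.7.
5. If a difference survives, measure plasma fatty acids, glycerol, glucose and brown fat temperature.

Film the next session as well, because ventromedial hypothalamic activation can provoke freezing or escape, and a frightened mouse also stops eating.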